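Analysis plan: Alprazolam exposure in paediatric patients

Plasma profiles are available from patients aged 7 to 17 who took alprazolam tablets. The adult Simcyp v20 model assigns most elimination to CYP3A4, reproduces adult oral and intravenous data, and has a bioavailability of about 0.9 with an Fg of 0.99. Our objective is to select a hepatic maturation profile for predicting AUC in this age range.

Oral AUC is proportional to Fg, the fraction escaping gut metabolism. When Fg is low, intestinal ontogeny needs its own comparison, because v20 couples Salem to a maturing intestine and Upreti to one without ontogeny. Here the intestine removes only about 1% of the absorbed dose, so even doubling its activity would barely move AUC.

We will therefore compare the two profiles as supplied, preferring low absolute average fold error, 10^mean(|log10(predicted/observed)|), and little age trend. Published rankings are inconsistent, so the analyst should verify the fit in our youngest patients.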